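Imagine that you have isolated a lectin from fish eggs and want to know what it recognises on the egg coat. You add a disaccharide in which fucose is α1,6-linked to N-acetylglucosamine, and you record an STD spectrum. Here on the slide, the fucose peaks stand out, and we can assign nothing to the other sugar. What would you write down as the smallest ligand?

You cannot answer yet. That quiet neighbour may be holding on through hydroxyls, which we cannot see in heavy water, or beside protons we cannot resolve. Remove it, and weak binding may become undetectable.

So run methyl α-L-fucoside and the α1,3 isomer beside your original, all under the same conditions. If all three bind, fucose suffices. If only the original does, the neighbour and its linkage probably count. Failure of just the fucoside suggests extra contacts, and failure of just the isomer suggests a clash. Then check your reading by measuring affinities.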